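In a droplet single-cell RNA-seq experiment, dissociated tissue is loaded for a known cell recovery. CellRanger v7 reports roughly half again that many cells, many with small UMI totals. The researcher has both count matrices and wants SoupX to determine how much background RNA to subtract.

A cluster's foreign marker counts equal its total UMIs × contamination × those markers' ambient share. Therefore, contamination = marker counts / (total UMIs × ambient share). Empty droplets contain only ambient RNA and score near one, which probably explains why surplus calls can inflate the estimate severalfold.

So fix the calls first. Rerun CellRanger with `--force-cells` about 20% above expected recovery, raising it if the log-UMI histogram's low peak disappears. Cut at this library's trough, sparing groups with distinctive markers. Recluster, run SoupX, and confirm that nearby caps give similar estimates.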